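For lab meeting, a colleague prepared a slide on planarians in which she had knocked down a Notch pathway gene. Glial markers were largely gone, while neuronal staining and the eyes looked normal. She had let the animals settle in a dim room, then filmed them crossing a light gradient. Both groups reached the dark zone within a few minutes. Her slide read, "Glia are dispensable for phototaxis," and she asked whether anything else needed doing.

Most people would first add more worms, or tap the dish to rouse them. More worms would only describe the rested state more precisely, and a tap cannot be assumed to tax the nervous system as prolonged activity does. Animals lacking glia may keep up at rest and falter after sustained stimulation, so her headline is premature.

She should record five minutes of baseline behavior, then give both groups 20 minutes on an orbital shaker at 50 to 100 rpm, directly beneath an LED lamp 25 to 30 centimeters away. Spare controls must tolerate these settings, and the water must not warm. She should retest immediately from the gradient's center, scoring every worm each minute, including those that never arrive.

With darker positions scored higher, she can subtract the controls' after-minus-before change from that of the knockdowns, allowing for batches and repeated measures. A negative difference indicates a deficit that rest concealed. Support for this test is still slim, and because Notch also acts elsewhere, a deficit would not by itself implicate glia.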